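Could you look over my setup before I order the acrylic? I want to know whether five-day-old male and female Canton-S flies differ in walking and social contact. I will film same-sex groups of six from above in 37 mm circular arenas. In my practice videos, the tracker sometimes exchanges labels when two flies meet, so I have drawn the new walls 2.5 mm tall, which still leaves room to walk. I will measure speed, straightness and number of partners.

Change the drawing to 3 mm of internal height for both sexes. Flies can walk under a lid that still alters their behaviour. At 2 mm, expect less straight paths and fewer partners, with locomotion shifting nearly half again as much in females, probably because they are bigger. Identical arenas can therefore create a sex difference, and you cannot assume that 2.5 mm escapes this.

Deal with the labels in the analysis. Average each metric over the six flies and count each video once. A swap mostly moves data between flies that enter the same average. Correct a few videos by hand to confirm this for your metrics, especially partner counts. Questions about individuals will still need corrected tracks.

Report the centre and edge separately, because pooling them can hide effects. Draw the boundary where the occupancy peak beside the wall ends, roughly 3 mm in. Keep fly number constant and use even visible light.

The evidence covers only two heights in one strain, so pilot a second height if your females are unusually large.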